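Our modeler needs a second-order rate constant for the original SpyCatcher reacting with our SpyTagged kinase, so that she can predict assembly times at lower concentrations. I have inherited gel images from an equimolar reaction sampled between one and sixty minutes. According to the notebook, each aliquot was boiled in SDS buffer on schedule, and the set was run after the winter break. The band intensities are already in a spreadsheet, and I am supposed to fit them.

Before fitting, I have to ask whether each lane reflects its labeled time. SpyCatcher may keep coupling in boiled SDS samples, possibly after refolding. Early aliquots have the most unreacted material available, and extra conjugate there would make the reaction look faster. Her model would then predict incubations that are too short.

The evidence is limited and offers no correction factor, so I will treat the old fractions as upper bounds and collect new ones.

With a gel waiting, I will start the sixty-minute reaction first and the shorter ones later, so that all end together. Then I will add SDS buffer, heat at 95 °C for five minutes, and run them immediately. Each coupled fraction is f = 1 − U/U0, where U is the free kinase intensity and U0 comes from an equally loaded unreacted lane. For equal starting concentrations c of fully reactive partners, plotting f/(1 − f) against time gives a slope of kc.

Rerunning spare aliquots after a similar break will show whether storage shifts my values.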